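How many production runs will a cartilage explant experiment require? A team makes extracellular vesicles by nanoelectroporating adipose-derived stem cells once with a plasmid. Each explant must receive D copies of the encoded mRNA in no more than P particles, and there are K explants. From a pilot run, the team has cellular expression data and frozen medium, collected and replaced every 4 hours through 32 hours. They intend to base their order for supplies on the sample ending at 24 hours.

The number of runs depends on which hours are pooled. In interval i, cells release Nᵢ particles averaging Lᵢ copies each, giving Mᵢ = NᵢLᵢ copies.

One sample would represent the loading of all the others only if L were constant. However, vesicle mRNA can reach its maximum with cellular mRNA near 8 hours, before release does near 12, and then plunge despite continued expression. A late sample can therefore badly understate what a run supplies. These hours are only thinly established, so measure M and N in every pilot sample. Use purified small vesicles, DNase-treated RNA, synthetic mRNA standards and controls without reverse transcriptase.

Copies and particles both add on pooling. Collection from zero to time T thus gives yield Y(T) = ΣMᵢ and loading L(T) = ΣMᵢ/ΣNᵢ.

A dose contains D/L(T) particles, so the limit requires L(T) ≥ D/P. Late intervals enlarge the denominator of L(T) while barely increasing yield. Choose a T that meets the limit and captures as much of the early yield as possible.

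The team needs KD/Y(T) runs, rounded up, provided that the pool contains full-length mRNA and produces protein in recipient cells.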